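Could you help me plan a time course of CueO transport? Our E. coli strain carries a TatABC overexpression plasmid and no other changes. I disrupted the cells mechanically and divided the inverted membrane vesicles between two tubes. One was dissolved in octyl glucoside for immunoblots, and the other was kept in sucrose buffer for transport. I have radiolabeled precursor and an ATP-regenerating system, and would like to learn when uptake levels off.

An ordinary protease protection assay will do. Membranes that have been solubilized and reassembled run short of the glycolipid MPIase and need it fused back in. Only your blotting sample met detergent, so use the transport vesicles as they are.

Incubate them at 37°C with precursor, ATP, magnesium and the regenerating system. Chill aliquots at intervals, digest with proteinase K, and plot protected CueO, both precursor and mature, relative to input. Include protonophore and detergent controls to establish background, then read off where the curve flattens.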